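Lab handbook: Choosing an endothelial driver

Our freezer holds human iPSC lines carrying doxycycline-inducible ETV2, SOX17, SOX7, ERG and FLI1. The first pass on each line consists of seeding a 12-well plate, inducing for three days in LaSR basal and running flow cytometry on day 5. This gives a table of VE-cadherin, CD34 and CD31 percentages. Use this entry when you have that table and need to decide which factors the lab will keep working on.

Do not rank from the first pass. A good factor can score poorly because the cells were never passaged or because the base medium does not suit it. Steps 1 and 2 matter most.

1. Induce every factor in LaSR basal, mTeSR and plain DMEM/F12, keeping growth factors and maintenance medium constant. ETV2 can convert about a third of cells in LaSR and nearly all in DMEM/F12. Leave insulin out of the latter, since it lowers ETV2 conversion. Start at about 10% confluence and include near-confluent wells, because density preferences differ.
2. In each medium, replate some wells on day 2. Dissociate with Accutase and seed about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. This alone can take SOX17 from a few percent VE-cadherin-positive cells to nearly half. Keep undisturbed and uninduced controls, and try higher and lower densities, since the evidence comes mainly from one SOX17 line.
3. Compare three, four and five days of induction, expecting a smaller gain. Titrate doxycycline, as SOX17 needs at least 500 ng/mL for full effect.
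4. Only then add growth factors for missing markers. With SOX17, 25 ng/mL FGF2 from day 2 mainly supplies CD31. It is not known to replace passaging.
5. Compare E8 and TeSR before induction, since E8 can improve conversion.
6. Score the three markers separately, because they can diverge. To catch cell loss, calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells).
7. Rank each factor at its best condition. Confirm hits in a second line, and check function by acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

Drop a factor only if it stays low across media, densities and induction lengths despite verified expression.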